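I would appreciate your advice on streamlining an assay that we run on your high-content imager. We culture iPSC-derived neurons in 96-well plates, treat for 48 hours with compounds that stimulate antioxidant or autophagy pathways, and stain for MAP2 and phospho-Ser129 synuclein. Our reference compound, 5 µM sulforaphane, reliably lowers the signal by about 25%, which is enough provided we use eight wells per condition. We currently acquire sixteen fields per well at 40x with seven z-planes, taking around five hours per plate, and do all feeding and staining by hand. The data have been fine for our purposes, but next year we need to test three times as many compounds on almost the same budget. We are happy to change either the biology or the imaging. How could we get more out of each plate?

I would move to 384-well plates and image at 20x. Faster imaging saves instrument time, but tripling throughput on the same budget also means spending less on neurons, medium and antibodies per compound.

1. Reanalyse existing plates using fewer fields and planes. If well-to-well variation barely rises, the extra images are unnecessary.

2. Try four fields at 20x with three planes. This covers the same area with about a ninth of the images, and should take under an hour per 96 wells.

3. Pilot 384-well plates at the same cell density, using roughly a third of the cells in 50 µL. Fill the outer wells with buffer and use half-medium changes with an electronic multichannel, since detachment is the main risk.

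4. Reduce noise by measuring phospho-Ser129 within the MAP2 mask, normalised to MAP2 area. Track nuclear counts too, so toxicity cannot pass as a hit.

5. Screen at four wells per compound, keeping 12 to 16 each for vehicle and sulforaphane. Fewer replicates will miss some modest effects, so retest the top fifth or so at eight wells in an independent differentiation.

Before switching, confirm on two plates that sulforaphane's 25% reduction remains clear. If 384 wells prove awkward by hand, half-area 96-well plates with the same two-stage design give much of the saving.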